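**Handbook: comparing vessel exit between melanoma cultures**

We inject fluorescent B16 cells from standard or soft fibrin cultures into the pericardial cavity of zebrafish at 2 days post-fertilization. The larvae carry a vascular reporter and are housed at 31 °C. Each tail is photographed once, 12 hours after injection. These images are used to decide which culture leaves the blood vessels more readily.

The 12-hour pericardial readout precedes substantial division. Daily imaging and site pilots matter for multiday yolk grafts, which may stall, shrink, or crash around 5 to 6 days post-fertilization. That behavior varies by lab, so check it if you move to growth assays. Here, one image suffices.

1. Outline all tumor signal in the tail, because delivery differs between fish.
2. Divide the area outside vessels by that total to obtain the extravasated fraction.
3. Compare fractions directly between cultures, since all larvae had equal time.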